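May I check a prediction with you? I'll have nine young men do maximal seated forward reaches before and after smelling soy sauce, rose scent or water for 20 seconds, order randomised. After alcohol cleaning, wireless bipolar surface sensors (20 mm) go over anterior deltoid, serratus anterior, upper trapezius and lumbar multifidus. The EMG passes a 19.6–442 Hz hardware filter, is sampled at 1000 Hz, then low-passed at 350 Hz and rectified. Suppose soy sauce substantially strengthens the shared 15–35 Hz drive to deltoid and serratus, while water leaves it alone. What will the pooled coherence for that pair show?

My first thought is whether there is enough signal. Anterior deltoid and serratus anterior both work during a forward reach, so I'd expect roughly tens to hundreds of microvolts against a few microvolts of sensor noise. Noise would need to approach the signal in power to suppress coherence badly. Even 50 against 5 microvolts makes it only about 1% of the power, so I can set that aside.

Next I notice that the 19.6 Hz filter edge lies inside the 15–35 Hz band. Does that remove the drive? The drive modulates the timing of motor unit potentials, whose energy lies mostly around 50–150 Hz. Those pass through, and rectification afterwards recovers their slower rhythm, including 15–20 Hz. Sampling at 1000 Hz and low-passing at 350 Hz preserve nearly all of that useful signal.

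Could crosstalk swamp the change? It would have to dominate both channels, but 20 mm bipolar sensors pick up mainly from within a couple of centimetres, and these sites are roughly 10–20 cm apart. Any small shared contamination should also be present before smelling and with water.

Given the substantial strengthening you suppose, I expect pooled deltoid–serratus coherence to rise at 15–35 Hz after soy sauce and stay about the same after water. The absolute values will probably be modest, as is usual between muscles, and brief reaches will make the spectrum somewhat ragged, but this recording chain should preserve the increase.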